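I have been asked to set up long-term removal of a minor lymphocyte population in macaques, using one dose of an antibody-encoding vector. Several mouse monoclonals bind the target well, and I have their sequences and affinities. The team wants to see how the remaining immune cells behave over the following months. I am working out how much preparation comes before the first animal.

What would justify a long engineering campaign? I know that macaques often raise antibodies against vectored HIV antibodies. But those molecules are far from germline, and that distance correlates with the response. I cannot simply assign their failure rate to my clones. Mouse variable domains are compatible with most of a year of depletion.

The precautions have costs, too. New frameworks might bind worse, and immunosuppression would change the very cells the team wants to watch.

So I will pick the good binder closest to its germline and attach its variable domains, as they are, to rhesus constant regions in an IgG1-LS format. Three miR-142 target sites will limit expression in antigen-presenting cells. A few seronegative animals will get intramuscular AAV9 at 3 × 10^12 genome copies/kg, with no immunosuppressive drugs.

I won't react to a modest anti-drug response unless serum antibody plunges and targets reappear. Little is known about how widely this works, or which feature matters most, so I will keep the design intact and check durability in uninfected animals.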